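A hasty reader might take negative enzyme activity to mean a reaction running backwards. When a slow enzyme is followed through fading NADPH fluorescence, however, the inhibitor indomethacin dims the light itself, and enzyme-free blanks can fade faster than reactions. Measuring the product avoids the problem.

Leukaemia cells given L-778,123 likewise seem not to mature, because their surface markers stay low. Their maturation genes switch on nonetheless, and marker delivery is probably what fails. Each compound interferes with the evidence used to judge it.

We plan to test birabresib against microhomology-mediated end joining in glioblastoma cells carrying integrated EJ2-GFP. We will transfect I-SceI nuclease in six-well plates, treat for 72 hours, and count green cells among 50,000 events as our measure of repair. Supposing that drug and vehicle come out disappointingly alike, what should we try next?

Here too, a proxy is exposed to the treatment, and can move independently of what it represents.

| Compound | Process | Proxy |
|---|---|---|
| Indomethacin | Catalysis | NADPH fluorescence |
| L-778,123 | Maturation | Surface markers |
| Birabresib | Repair | Green cells |

In this reporter line the interference adds signal: birabresib produces GFP without nuclease, for reasons not established. A real fall in repair can thus disappear, however many replicates you add.

Next, run drug and vehicle with and without I-SceI at identical dose and duration. If background rises appreciably, subtraction is only a rough guide, since the signals may not add. Change to non-replicating reporter plasmids cut in vitro. Pretreat for two hours, transfect cut and intact versions in parallel with a transfection marker, and read at 24 hours. Check that the cell cycle is unchanged, then compare the marker-normalised cut-to-intact ratio between drug and vehicle.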